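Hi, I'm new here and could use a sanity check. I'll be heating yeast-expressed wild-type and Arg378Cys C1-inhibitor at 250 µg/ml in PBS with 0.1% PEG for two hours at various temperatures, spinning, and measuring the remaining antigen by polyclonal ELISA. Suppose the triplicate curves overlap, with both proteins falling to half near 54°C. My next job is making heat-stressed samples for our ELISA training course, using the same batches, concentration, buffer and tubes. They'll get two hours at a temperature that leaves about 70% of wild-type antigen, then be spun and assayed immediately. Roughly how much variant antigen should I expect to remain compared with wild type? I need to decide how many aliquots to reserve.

The quantity to be predicted is antigen that stays in the supernatant and is recognised by the antibody after two hours of heating. The overlapping curves measure exactly this. At 250 µg/ml the protein is at a few micromolar, and its aggregation rate may depend on concentration, but concentration, time, buffer and batches all carry over unchanged.

The extra cysteine could form disulfide-linked dimers, and a serpin can also become latent or form small polymers that survive the spin. A polyclonal ELISA may count all of these, so equal antigen need not mean equal folding or inhibitory activity. However, the course needs only antigen, and any contribution from these species is already in the curves. Immediate assay leaves little time for further differences to develop.

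Adsorption is similarly harmless. A square centimetre of plastic binds a few tenths of a microgram, against 25 µg in a 100 µl aliquot, or about 1%, and the tubes are the same in both runs.

The 70% point will lie somewhat below 54°C, on the falling part of the curve. If most of the fall spans ten degrees, a half-degree error moves recovery by roughly four percentage points. That shifts both proteins together and leaves their ratio intact. Matching midpoints alone could conceal different slopes, but here the curves themselves overlap, so the prediction is an interpolation. Each supernatant should contain about 0.70 × 250 = 175 µg/ml, thousands of times a typical ELISA working concentration.

Expect about 70% of the variant antigen to remain, roughly 175 µg/ml and the same as wild type within ordinary assay scatter. Given overlapping curves, this is a confident forecast. Reserve the same number of variant aliquots as wild-type aliquots.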